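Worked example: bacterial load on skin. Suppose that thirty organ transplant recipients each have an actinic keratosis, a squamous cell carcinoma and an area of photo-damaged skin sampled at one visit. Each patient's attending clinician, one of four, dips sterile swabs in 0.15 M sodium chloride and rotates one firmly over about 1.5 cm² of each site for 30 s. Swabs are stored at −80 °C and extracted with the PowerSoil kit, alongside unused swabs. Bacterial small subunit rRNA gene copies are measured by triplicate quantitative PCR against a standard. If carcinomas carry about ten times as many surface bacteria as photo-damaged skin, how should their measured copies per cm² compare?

Let's follow a bacterium from the skin to the PCR tube. First a wet swab rubs over it for 30 seconds, and it either comes away or stays behind. A heavier hand collects more, so four clinicians could well have different yields. However, the same clinician samples all three sites in each patient. If one recovers twice as much as another, that factor multiplies both the carcinoma and the photo-damaged sample and cancels in their ratio. To erase our difference, recovery would have to be about ten times worse specifically on carcinomas. Crust or moisture may alter it somewhat, but such a large, consistent bias is unlikely with a fixed area and time.

Now our bacterium sits in roughly isotonic saline, with little food, until it is frozen. It suffers no serious osmotic shock and has little opportunity to divide during an ordinary transfer. Freezing may kill it, but we are counting its DNA, which survives well at −80 °C. Bead beating then opens it by the same procedure for every site.

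Finally, it contributes several gene copies, depending on its species. Staphylococci carry about five or six and Cutibacterium about three, so a shift towards staphylococci could enlarge the ratio by up to roughly twofold. That would change the exact figure while leaving its order of magnitude intact. Reagent DNA could compress the ratio if the photo-damaged samples were close to background, which the unused swabs will show us.

We should therefore expect the carcinomas to give roughly ten times as many copies per cm², or about one log10 unit more. At good amplification efficiency, that means crossing threshold about 3.3 cycles earlier. We should calculate the ratio within each patient and report it as recovered gene copies per cm².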